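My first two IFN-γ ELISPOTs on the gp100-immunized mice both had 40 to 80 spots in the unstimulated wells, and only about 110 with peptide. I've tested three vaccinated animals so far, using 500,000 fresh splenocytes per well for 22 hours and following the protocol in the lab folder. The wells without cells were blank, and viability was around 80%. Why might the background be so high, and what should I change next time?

My best bet is the medium, if the folder protocol uses FBS, since some lots stimulate splenocytes. Next come crowding and cell stress: 500,000 is at the high end, and 80% viability is low for fresh spleen. The cells could also still be activated by the vaccine, particularly within a week of boosting. Your blank wells argue against the antibodies or substrate.

One plate should separate these. Run a naive and a vaccinated mouse in both your current medium and base RPMI, at 250,000 and 500,000 cells. Give the RPMI the usual glutamine, nonessential amino acids, pyruvate and antibiotics, but no serum or other protein. Commercial serum-free media are a less clean test, since they can contain proteins that immunized mice may occasionally respond to even when naive mice don't. Use triplicates with and without peptide, include ConA, and rinse out the blocking solution with the matching medium.

If RPMI clears the background and the peptide response survives, switch to it for all groups. If halving the cells cuts background proportionally more than the peptide response, use the lower density. If only the vaccinated mouse stays high in both media, harvest later, around 10 to 14 days after boosting.

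Whatever the result, aim for over 90% viability by mashing gently, keeping red cell lysis to a minute or two, straining out clumps and plating promptly. Your 22 hours is fine, but stay within 24 in protein-free RPMI.

The 110 spots may reflect a modest real response, which is common for this self antigen. If you immunized with human gp100 peptide, test the human and mouse versions separately at about 1 µg/mL, since the mouse version often gives less.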